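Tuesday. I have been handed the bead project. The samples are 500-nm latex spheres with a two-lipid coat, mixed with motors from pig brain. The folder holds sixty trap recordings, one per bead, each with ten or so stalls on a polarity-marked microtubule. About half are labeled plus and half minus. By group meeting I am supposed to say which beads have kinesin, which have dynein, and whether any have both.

Only a small patch of a bead this size, under a tenth of its surface, can put motors on the microtubule. Each file therefore gives me one look at one patch, however long the trace runs. I can label the old files by direction, but I cannot call those beads single-motor. Nor can I rely on the fluid coat, since wandering motors probably leave the patch before binding.

I need microscope time. I'll give each fresh bead about 45 seconds to act and log a few stalls. Then I'll lift it well off the glass, cut the trap for a moment, watch it tumble, and bring that same bead back to the same microtubule. Once it has stalled clearly both ways, it goes down as "both."

With p, the plus-ward probability, near 0.5, I expect 2p(1−p), or half, to flip on one retest if all have both motors. Separate populations would give no flips. Six active placements leave a miss probability of 2 × 0.5⁶, about 3%. That assumes similar beads and independent placements, so I'll check my actual flip rate.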